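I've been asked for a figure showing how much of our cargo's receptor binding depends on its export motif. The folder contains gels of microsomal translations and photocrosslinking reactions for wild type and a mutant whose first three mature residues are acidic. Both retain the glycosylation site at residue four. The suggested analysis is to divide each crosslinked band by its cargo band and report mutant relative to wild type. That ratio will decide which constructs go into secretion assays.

That ratio isolates the motif only if nothing else differs, and these proteins might differ by a glycan. Acidic residues between the cleavage site and a close sequon can leave a chain correctly cleaved but unglycosylated, with the sequon untouched. Wild type can carry the sugar even though the receptor binds beside it during translation. The clue would be mutant cargo running 2–3 kDa low. Support for this is limited, other labs' results vary, and some acidic mutants are glycosylated, so I have to establish what ours does.

1. I'll order three constructs with glutamine at residue four. Control A has no other change, B also has the acidic motif, and C also has a blocked cleavage site.

2. I'll translate them alongside the original pair, with and without subsequent proteinase K treatment, and use protected bands. Untranslocated precursor carries an extra 0.11 kDa or so per signal residue, so it could masquerade as glycoprotein and inflate my denominator.

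3. I'll resolve everything on one long gel, letting the 17 or 26 kDa marker escape if the cargo is near 45 kDa.

4. A mutant level with A and B, below wild type, is cleaved and lacks its glycan. A mutant above B retains it. If A and B differ, C will help me distinguish an uncut signal peptide from a charge shift.

5. I'll confirm with Endo H. Wild type should descend to about the level of an unglycosylated mutant, which shouldn't budge. If our mutant descends too, it had sugar.

If the glycan is missing, the figure should compare B with A, once I've shown that A still binds the receptor and is secreted. Losing a nearby glycosylation site can strengthen crosslinking by itself, so the requested ratio could understate the motif's contribution. I also need to look up where the photocrosslinker sits in each construct, since any version with it at the acceptor position is already glycan-free. The same matched pair should then go into the secretion assays, with glycosylation checked again in cells.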